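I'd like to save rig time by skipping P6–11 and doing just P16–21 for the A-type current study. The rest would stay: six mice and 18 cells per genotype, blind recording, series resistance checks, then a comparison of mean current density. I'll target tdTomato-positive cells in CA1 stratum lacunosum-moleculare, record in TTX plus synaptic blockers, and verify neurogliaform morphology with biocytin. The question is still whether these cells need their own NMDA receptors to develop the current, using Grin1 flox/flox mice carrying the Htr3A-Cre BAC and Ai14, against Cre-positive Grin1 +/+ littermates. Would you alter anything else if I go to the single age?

An early and a late age together would show a trajectory, separating a current that never rises from one that rises and is then lost. With P16–21 alone I give that up, and a transient delay could pass unseen. But the question is whether the current reaches its normal size without NMDA receptors, and the later window is the one that bears on that. It also gives existing receptors longer to turn over after recombination.

Targeting by fluorescence works when the label picks out the intended cell type. Here tdTomato will also mark other interneurons and possibly Cajal-Retzius cells, but the biocytin fills deal with that. Cre-positive littermates carry the same BAC, so its effects cannot by themselves explain a genotype difference. TTX and synaptic blockers remove acute network influences, while blinding and series resistance checks cover the main recording biases. Dropping an age weakens none of these, and the sample per comparison is unchanged.

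What I am less sure of is the step from a red cell to a cell lacking receptors. Ai14 reports recombination at its own, very sensitive locus, whereas the knockout needs both Grin1 alleles excised. Incomplete deletion is a risk that would make a null result ambiguous, and the blockers would conceal it during these recordings.

Then there is the word "own". A conditional knockout isolates a cell's own requirement most cleanly when its neighbours remain normal. This driver deletes across many interneurons, so altered circuit activity during development could change the current indirectly, and acute blockade cannot undo that history. Keeping P6–11 would not have resolved this either.

I would go to P16–21 with the same numbers and recording protocol. Unless deletion is already validated in these cells, compare NMDA responses in a few labelled cells per genotype with NMDA blockers omitted. If mutant responses are absent, proceed; if they persist substantially, change the deletion strategy before collecting the cohort. Report any difference as a requirement for NMDA receptors in the Htr3A-Cre population, leaving strict cell autonomy open.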